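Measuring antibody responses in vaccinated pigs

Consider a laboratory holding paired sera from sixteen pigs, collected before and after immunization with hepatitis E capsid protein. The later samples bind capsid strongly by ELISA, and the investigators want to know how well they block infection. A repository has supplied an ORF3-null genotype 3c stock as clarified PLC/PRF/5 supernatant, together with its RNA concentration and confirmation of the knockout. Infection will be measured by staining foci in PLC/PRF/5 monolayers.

The stock must be stripped of membrane just as wild type would be. Because ORF3 normally drives envelopment, it is natural to expect a naked mutant. Yet PLC/PRF/5 cells release it in nearly normal amounts, still enveloped and hidden from anti-capsid antibodies. Used directly, it can make a serum with a titer in the thousands appear negative. Pelleting leaves the membrane in place.

1. Combine nine volumes of supernatant with one volume of 10% (w/v) sodium deoxycholate in water. Prepare a mock aliquot with water alone.
2. Keep both at 37°C for 2 hours.
3. Centrifuge in 50 kDa polyethersulfone ultrafiltration units at about 3,300 × g for 10 minutes, and save the retained material.
4. Apply identically processed virus-free medium to the monolayers. Add buffer exchanges if it harms them.
5. Titrate the processed virus in focus-forming units. The RNA concentration is a poor guide, because the mutant needs several times more genomes per focus than wild type.
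6. Test known positive and negative sera against both aliquots. Dose-dependent neutralization confined to treated virus indicates shielding. Infection scattered throughout the positive serum's dilutions suggests leftover envelope.
7. Incubate treated virus with fourfold dilutions of the pig sera, piloting about 100 focus-forming units and 1 hour at 37°C. Inoculate the cells and report the reciprocal dilution that reduces foci by 50%.

Verify stripping on 10–60% iodixanol gradients, spun at 255,000 × g for 4 hours at 4°C. The viral RNA peak should move from roughly 1.17 to 1.24 g/mL, with the shift mattering more than either value. Detergent can be omitted only when untreated virus is already dense and equally neutralizable.

This procedure rests on one strain and few sera, so repeat the checks for other strains, producer lines or lysates. The titers describe anti-capsid activity and do not establish that the pigs are protected against circulating enveloped virus.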